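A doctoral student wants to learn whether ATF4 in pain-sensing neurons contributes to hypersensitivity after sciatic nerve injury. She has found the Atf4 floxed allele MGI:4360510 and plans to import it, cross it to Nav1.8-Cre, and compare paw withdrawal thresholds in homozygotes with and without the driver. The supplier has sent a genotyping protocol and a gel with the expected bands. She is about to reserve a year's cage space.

**Why might her comparison miss a real effect?**

This allele has been reported to be null without Cre, because its loxP cassette disrupts the splice donor following exon 1. Both groups would lack ATF4 despite correct genotyping. The evidence rests on one colony, but she should assume a null until her stock proves otherwise.

**What should she do before breeding cohorts?**

She should request DNA and tissue, and sequence the insertion junctions. Above all, she should compare ATF4 in injured ganglia from Cre-negative homozygotes and wild-type littermates, since resting tissue may be blank in both. After confirming injury with an ATF4-independent marker, she should subtract background, normalize for loading, and divide the homozygote signal by the wild-type signal. Small eyes, low weight, or significantly fewer than 25% homozygous weanlings from heterozygote intercrosses would add concern.

**How does the ratio decide her design?**

A value near one, with healthy animals and protein loss after Cre, supports her plan. An intermediate value demands wild-type controls. Near zero, her neuron-specific question requires another validated allele or targeted knockdown.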